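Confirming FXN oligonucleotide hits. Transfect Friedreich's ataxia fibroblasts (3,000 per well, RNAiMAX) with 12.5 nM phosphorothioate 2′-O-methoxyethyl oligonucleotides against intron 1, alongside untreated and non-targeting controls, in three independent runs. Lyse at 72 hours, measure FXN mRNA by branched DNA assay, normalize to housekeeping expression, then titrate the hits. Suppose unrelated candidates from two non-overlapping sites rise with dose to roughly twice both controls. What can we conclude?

My readout is a ratio, so I first wonder whether the denominator could have fallen. To fake a doubling, the housekeeping transcript would have to drop by about half relative to FXN, in a dose-dependent way, with unrelated candidates from both sites but not with the non-targeting control. Simple cell loss would lower both signals and largely cancel, while general lipid or backbone effects should show up in the control. At around 12.5 nM, I find that an unlikely explanation, and the raw FXN and housekeeping signals will already show whether it happened. Branched DNA also involves no reverse transcription or PCR for carried-over oligonucleotide to inhibit, and intronic sequences shouldn't compete with probes for the mature message.

Next I ask whether a real rise must come from binding intron 1. Two separate sites make a shared accidental match to another transcript improbable, which counts in favour. However, phosphorothioate oligonucleotides also bind proteins in sequence-dependent ways, and otherwise unrelated hits can share a short feature, such as a G-rich run, that the control lacks. A screen would select for such a feature if it raised FXN, and an indirect effect could be both twofold and dose-dependent. That leaves the increase intact but limits what I can say about its cause. I would compare the sequences for common motifs and, before claiming a mechanism, test motif-preserving mismatches or cells with the binding sites deleted.

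I would conclude that these are confirmed hits, which reproducibly raise FXN mRNA about twofold in these patient fibroblasts at 72 hours. They merit follow-up with frataxin protein measurements and another patient line. Whether they work by binding intron 1 directly remains a separate question.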